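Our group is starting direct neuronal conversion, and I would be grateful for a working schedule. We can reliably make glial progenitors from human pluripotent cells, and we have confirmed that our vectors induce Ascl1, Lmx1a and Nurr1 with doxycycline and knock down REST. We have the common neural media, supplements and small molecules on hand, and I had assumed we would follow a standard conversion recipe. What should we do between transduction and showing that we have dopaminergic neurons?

Your most consequential choice is the medium. The standard recipe, NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, turns glial progenitors into neurons, but few of them express tyrosine hydroxylase (TH). Expect something like ten times the TH efficiency from B27/Neurobasal without that cocktail. Make both changes, since NDiff227 serves these cells poorly even without the additives.

1. Transduce the cells and leave them in glial medium. Add 2 µg/mL doxycycline the next day, and include it in every later feed.

2. On day 3, move to Neurobasal with B27, 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. These trophic doses are customary and may not be optimal.

3. Leave the cocktail out at every stage. Be strictest about CHIR99021, which does harm even if confined to the first week or so.

4. For each new line, test each candidate base with the full cocktail, the cocktail lacking CHIR99021, and no cocktail, in independent batches. The evidence is narrow, and the order of the best few options is unsettled.

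5. On day 14, count TH-positive cells per well and divide TH/TAU double-positive cells by all TAU-positive cells. Choose on those figures, because TAU alone barely distinguishes good media from bad.

6. Stain for Ki67 and GFAP. Unconverted glia keep proliferating in this medium, so a stronger glial signal in bulk RNA need not indicate worse neurons.

7. Confirm identity with another marker such as DDC, and assay potassium-evoked dopamine release at about day 21. Do not claim maturity without recordings, as pacemaker firing may still be missing at five weeks.

If you later start from adult fibroblasts, choose again. They take Lmx1b, Foxa2 and Otx2 in addition, and do best in 1:1 DMEM/F12:Neurobasal with N2, retaining CHIR99021 and the SMAD inhibitors but omitting valproate.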